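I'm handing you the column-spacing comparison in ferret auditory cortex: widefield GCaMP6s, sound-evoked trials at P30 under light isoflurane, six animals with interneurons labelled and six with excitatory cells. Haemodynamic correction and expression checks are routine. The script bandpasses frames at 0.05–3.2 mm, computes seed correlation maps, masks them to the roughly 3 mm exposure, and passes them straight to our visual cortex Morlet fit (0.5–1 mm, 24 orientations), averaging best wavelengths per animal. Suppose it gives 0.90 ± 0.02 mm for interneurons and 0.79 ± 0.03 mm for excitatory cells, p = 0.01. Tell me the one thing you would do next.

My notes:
The gap is 0.11 mm, with animals as the unit, so I have no quarrel with the sample counting. Haemodynamics and expression are already covered. Isoflurane and age are shared, and although they limit how far the result generalizes, neither is my first concern. What I need to know is whether these wavelengths measure a spacing at all.

The fit comes from visual cortex, where repeating modules can be assumed. Here it will return a best wavelength between 0.5 and 1 mm whether or not anything repeats. The filter passes structure up to 3.2 mm, about the whole exposure, so broad sound-evoked activation survives into the correlations. Every seed map also has a central peak, and a wavelet will respond to that lone hump. A mean of 0.90 is close enough to the ceiling that many seeds could be pinned there, which would also make the error look reassuringly small.

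Could that yield a consistent group difference? Quite easily. Interneurons may pool local activity more broadly, and the two labels have different neuropil spread and signal-to-noise. Smoother interneuron maps would fit longer wavelengths without any columns being farther apart. The mask adds an artificial edge within reach of most wavelets, and even identical windows would affect broad and narrow correlations differently. The p value cannot distinguish any of this from spacing.

Widening the search would expose pinning, but would still assign a wavelength to a single hump. Tightening the bandpass could manufacture the rings I am looking for. Neither settles it.

My one next step is to run nonperiodic surrogates through the unchanged script: random frames for each animal, matched to its smooth correlation falloff, noise, trial count and mask, with no repeating structure built in. If they reproduce roughly 0.90 and 0.79, the result is no evidence of different column spacing. I think that is more likely than not, and I'll hold the spacing claim until that comparison is back.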